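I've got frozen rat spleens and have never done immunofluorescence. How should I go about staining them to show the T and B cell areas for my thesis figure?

I'd stain cryosections for CD3 (T cells) and CD45RA (clone OX-33, B cells), with DAPI. Rabbit anti-CD3 validated for rat pairs conveniently with mouse OX-33. Assuming your spleens were frozen unfixed:

1. Embed in OCT without thawing, and cut 8 µm sections at about minus 18°C onto charged slides.
2. Air dry for an hour, fix in cold acetone for 10 minutes, and dry again.
3. Circle with a hydrophobic pen, rehydrate in PBS, and block for 45 minutes in 5% goat serum. Keep sections wet from here.
4. Add both primaries overnight at 4°C in a humid box, trying 1:100 first.
5. Wash three times in PBS, then add goat anti-rabbit Alexa Fluor 555 and anti-mouse Alexa Fluor 647 at 1:500 for an hour in darkness. The anti-mouse must be cross-adsorbed against rat, or it will bind the spleen's own immunoglobulin.
6. Wash, counterstain with DAPI, and mount in antifade.

Practise on a spare piece and include a section without primaries to judge background. If your microscope lacks far red, use 488, accepting more autofluorescence. For tissue fixed before freezing, skip acetone and permeabilise with 0.1% Triton.

A tiled 10x image should show T cells surrounding central arterioles, with B cell follicles alongside and a broad marginal zone outside. Add a scale bar and display them in green and magenta.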